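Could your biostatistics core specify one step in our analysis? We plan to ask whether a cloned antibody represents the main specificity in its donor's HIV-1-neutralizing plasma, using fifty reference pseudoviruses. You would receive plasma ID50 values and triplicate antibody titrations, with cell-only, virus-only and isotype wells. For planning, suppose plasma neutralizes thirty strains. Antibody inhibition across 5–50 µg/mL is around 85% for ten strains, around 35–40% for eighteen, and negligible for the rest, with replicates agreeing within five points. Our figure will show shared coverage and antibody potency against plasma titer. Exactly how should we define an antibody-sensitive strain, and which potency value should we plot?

What would the usual rule do? It would call a strain sensitive if inhibition reached 50% by 50 µg/mL. That gives ten strains against the plasma's thirty, and the antibody looks like a minor specificity. But this assumes that missing 50% means the antibody barely recognizes the virus.

Does that hold for the eighteen? Their inhibition stays at 35 to 40% over a tenfold concentration range. A merely weak antibody should still be climbing. Noise is unlikely with replicates within five points, and the isotype wells will expose nonspecific inhibition. So I read this as a plateau. The antibody probably neutralizes a fraction of each virus stock, perhaps because envelope glycans or conformations vary. It could be very potent against that fraction, and a conventional IC50 would hide this.

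Can I get potency from the plateau alone? No. The midpoint lies below 5 µg/mL, so the titrations must extend low enough to capture the rise.

Would twenty-eight sensitive strains prove that this is the main specificity? Not alone. They must overlap the plasma's thirty. Also, an antibody capped at 40% cannot by itself produce a plasma ID50. Related antibodies against the same epitope might, but so might unrelated ones.

I would define a strain as sensitive when isotype-corrected inhibition is at least 20% at two consecutive concentrations in all three replicates, with a dose-dependent rise below the plateau. That cutoff is a judgment, so fix it in advance. Fit each curve with a free upper plateau. Plot the relative IC50, the concentration giving half of that strain's own maximum, against plasma ID50 on log axes, showing resistant strains as censored. Mark maximum inhibition in both panels so that partial coverage stays visible. I'm fairly confident that the standard cutoff would substantially understate this antibody's breadth.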